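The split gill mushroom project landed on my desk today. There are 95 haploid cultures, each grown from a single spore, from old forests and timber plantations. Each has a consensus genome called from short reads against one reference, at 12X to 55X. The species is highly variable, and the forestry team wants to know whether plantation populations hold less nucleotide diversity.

A stand could look impoverished just because its cultures got fewer reads. Shallow consensus genomes lean toward the reference, probably because divergent reads map poorly and callers favor the reference base.

My instinct is to keep sites called in nearly every culture. But variable sites fail most, and with 95 chances to fail, I could lose most of the diversity I was asked to measure. I should select cultures instead.

After masking poor calls in each genome, I'll plot depth against distance to the reference and mean distance to a fixed panel about equally related to all stands. My cutoff goes where the curves flatten. I can't assume another species' threshold applies to this fungus.

For cultures above it, each pair's distance is differences divided by jointly called sites, invariant ones included. The average within a stand is π. If a stand has fewer than two deep cultures, I'll report its π relative to similar-depth cultures from one well-sampled stand, over the same regions.

Before blaming forestry, I'll check that any leftover depth trend is small beside the differences between stands.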